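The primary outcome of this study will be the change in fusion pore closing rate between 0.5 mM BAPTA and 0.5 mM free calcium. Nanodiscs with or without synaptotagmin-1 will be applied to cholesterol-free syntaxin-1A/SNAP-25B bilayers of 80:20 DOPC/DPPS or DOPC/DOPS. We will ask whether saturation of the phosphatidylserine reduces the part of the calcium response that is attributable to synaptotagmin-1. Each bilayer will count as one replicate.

Closing rates come from current traces across bilayers that are ordinarily painted from decane. DPPS does not dissolve in that solvent, and we take this practical observation, unquantified by solubility measurements, as grounds to start from water. DOPS cannot stand in, because it supports the calcium-dependent penetration and pore stabilization by synaptotagmin-1 that DPPS largely prevents in these membranes.

In every group, 5 µl of 30 mM aqueous lipid and 1 µl of t-SNARE liposomes (about 400 µM lipid, 400 nM protein) will be vacuum-dried over the aperture for 60 minutes, with the cup horizontal. After immediate mounting, we will add trans buffer (25 mM HEPES, 10 mM KCl, pH 7.4), press the cup to clear the aperture, add cis buffer (25 mM HEPES, 100 mM KCl) and reseal with plain decane. Cis exchange and nanodisc addition will follow bilayer formation.

Compositions will be reported as starting ratios, since decane may favor DOPC. We will test the interaction of lipid, calcium and synaptotagmin-1 on log closing rate, using only bilayers prepared by this procedure.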